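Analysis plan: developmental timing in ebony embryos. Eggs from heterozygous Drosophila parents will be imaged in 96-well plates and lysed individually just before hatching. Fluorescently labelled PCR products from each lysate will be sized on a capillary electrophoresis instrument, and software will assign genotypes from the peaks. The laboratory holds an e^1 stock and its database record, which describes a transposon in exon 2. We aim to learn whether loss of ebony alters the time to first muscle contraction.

The usual design would label a primer beside the annotated insertion and read a missing normal peak as a homozygous mutant. However, e^1 homozygotes can yield a product of about normal size there, so mutants would probably be called wild type. Adding a transposon primer would at best make them look heterozygous.

We will therefore use e^11, whose deletion of roughly 500 bp is detectable by ordinary PCR. We will locate it with overlapping amplicons, sequence the shortened product, and place primers outside both breakpoints. Expected peaks are 700 bp for wild type, about 200 bp for homozygotes, and both for heterozygotes, with a size standard covering that range.

After about six generations of outcrossing, we will confirm that known heterozygous embryos retain the longer peak and that intercross calls approach 1:2:1. Any expression check will measure protein, which is undetectable in e^11 despite elevated mRNA.

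Findings on e^1 vary among laboratories. Anyone retaining it should first test dark homozygous adults and drop the insertion assay if the normal peak appears.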